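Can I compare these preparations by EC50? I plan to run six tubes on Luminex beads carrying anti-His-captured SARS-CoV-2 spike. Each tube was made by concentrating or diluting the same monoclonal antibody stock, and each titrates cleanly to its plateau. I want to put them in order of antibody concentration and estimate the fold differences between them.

Plasma from different people can plateau at very different heights on these beads, which is probably why EC50 ranks such samples poorly and signal is the better readout for them. Your tubes, however, all hold the same antibody. Changing its concentration slides one curve sideways under a shared plateau, and EC50 measures exactly that shift. Fit each curve and express its midpoint as a reciprocal dilution. A tube with its midpoint at 1/8,000 is four times as concentrated as one at 1/2,000. Go ahead and use EC50.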